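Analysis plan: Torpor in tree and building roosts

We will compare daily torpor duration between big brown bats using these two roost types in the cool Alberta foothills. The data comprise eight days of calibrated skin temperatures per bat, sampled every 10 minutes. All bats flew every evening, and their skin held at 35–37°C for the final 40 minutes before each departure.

A pre-emergence reference conceals torpor when skin still reads cold as the animal leaves, which would call for an upper percentile of its whole record. Here, every departure follows a warm plateau, so we will use the conventional reference.

Each bat's cutoff will be its mean pre-emergence temperature minus 3°C. Two or more consecutive readings below it will constitute a bout, and we will compare daily bout minutes between roost types, accounting for repeated days within bats. Since the margin is a convention, we will also vary it.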